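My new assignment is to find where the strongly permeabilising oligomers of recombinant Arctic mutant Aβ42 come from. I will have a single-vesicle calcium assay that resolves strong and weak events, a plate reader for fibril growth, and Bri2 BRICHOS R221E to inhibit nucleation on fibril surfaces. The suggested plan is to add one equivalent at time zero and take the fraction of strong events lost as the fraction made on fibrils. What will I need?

I expect a drop, since BRICHOS preferentially suppresses the Arctic peptide's strong population. But with recombinant wild-type Aβ42 in this assay, it suppresses strong oligomers even after they have assembled. That later action isn't established for the mutant. If it carries over, my calculated fraction would include oligomers that formed normally and merely stopped admitting calcium.

So my first sample will be an untreated reaction at its midpoint, divided in two. I'll add one equivalent of chaperone to one tube and buffer to the other, keeping the incubation short so that aggregation barely advances. I'll count both event classes and run chaperone alone too.

If the counts hold, reduced formation becomes more plausible, and I'll confirm the route with seeds.

If they fall, I need three things. I'll fit each class alongside fibril growth at several concentrations, including a primary route. I'll compare unseeded reactions with ones containing 1.5% sonicated seeds, relative to monomer, to favour secondary products. I'll also try an unrelated secondary-nucleation inhibitor, such as M1. I will write down an origin only if these give one answer.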